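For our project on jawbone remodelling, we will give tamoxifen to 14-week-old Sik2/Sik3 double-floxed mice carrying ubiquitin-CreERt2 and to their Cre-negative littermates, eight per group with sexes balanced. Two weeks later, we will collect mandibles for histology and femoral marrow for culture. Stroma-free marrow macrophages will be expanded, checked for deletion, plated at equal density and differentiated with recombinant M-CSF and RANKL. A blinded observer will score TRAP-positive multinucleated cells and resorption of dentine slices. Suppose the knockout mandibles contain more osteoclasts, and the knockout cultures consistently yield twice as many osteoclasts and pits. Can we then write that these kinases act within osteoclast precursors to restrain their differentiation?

I need to decide whether the culture result places the kinases' action inside the precursors. The mandibles cannot do that, because ubiquitin-CreERt2 deletes throughout the body. SIK2 and SIK3 restrain PTH-type signalling in osteoblasts and osteocytes, so losing them raises RANKL and could increase osteoclast numbers even if the precursors were normal.

The cultures remove several alternatives. Without stroma and with recombinant cytokines, I needn't worry about continuing RANKL supply from mutant bone cells. Both groups receive tamoxifen, deletion is checked, and scoring is blinded. The pits show that the TRAP-positive cells are functional osteoclasts.

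But the two sets of cells also arrive with different histories. The knockout cells have spent two weeks in an animal with altered bone turnover, an altered marrow environment and potentially disturbed mineral metabolism. That could enrich the marrow for cells already inclined to become osteoclasts, or prime them to respond to RANKL. Equal plating matches the number of macrophages, but not the proportion that are ready to differentiate. Expansion in M-CSF might erase some of the difference, but I can't assume so, since both subset composition and chromatin states can persist through several divisions. A consistent twofold increase could therefore arise even if the kinases did nothing relevant within the precursors, and confirming deletion would not distinguish the two explanations.

So I would not write that sentence yet, because there is a real risk of mistaking conditioning in the mouse for a cell-intrinsic effect. I would take marrow macrophages from tamoxifen-naive, Cre-positive double-floxed mice, split each preparation between 4-hydroxytamoxifen and vehicle, and check deletion and differentiate as planned. I would treat CreERt2 cells without floxed alleles in parallel to cover effects of the drug and Cre activation. If deletion in the dish reproduces the increase, the claim is supported.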